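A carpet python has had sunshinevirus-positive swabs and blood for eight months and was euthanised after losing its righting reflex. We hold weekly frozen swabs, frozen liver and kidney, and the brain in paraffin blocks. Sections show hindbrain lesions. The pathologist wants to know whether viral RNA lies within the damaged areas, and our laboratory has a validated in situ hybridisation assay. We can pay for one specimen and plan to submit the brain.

The choice of specimen follows from how each result arises.

1. A lesion records injury that has already happened. It can outlast its cause, and some of the injury may be immune-mediated.
2. A positive culture requires virus that is still infectious and can grow in the cells provided. A lesion guarantees neither condition, so the damaged brain of a python infected for months can yield nothing.
3. Shedding continues for months and can be sampled repeatedly. When the aim is recovering live virus, the first culture therefore goes to the filtered oral-cloacal swab with the highest qPCR load, and the second to pooled liver and kidney.
4. A hybridisation signal arises when a probe binds viral RNA where it lies in a fixed section. Nothing has to grow, so the difficulty in step 2 does not arise.
5. This pathologist is asking about location, using hybridisation. Swabs, liver and kidney cannot show what lies inside a hindbrain lesion. The brain is therefore the right specimen.

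Go ahead as planned. Choose the block with the clearest lesions and cut consecutive sections. Stain one with haematoxylin and eosin to map the damage, and apply the viral probe to the next. On further sections, run a negative control probe to reveal background and a host RNA probe to check that RNA survived processing. Include known positive tissue and uninfected python brain in the same run.

If the controls behave, compare the viral signal with the lesion map. Signal in the damaged areas places viral RNA there, although it does not show that the virus is infectious. An absence of signal means that none was detected in those sections, and it does not overturn the infection established by swabs and blood.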